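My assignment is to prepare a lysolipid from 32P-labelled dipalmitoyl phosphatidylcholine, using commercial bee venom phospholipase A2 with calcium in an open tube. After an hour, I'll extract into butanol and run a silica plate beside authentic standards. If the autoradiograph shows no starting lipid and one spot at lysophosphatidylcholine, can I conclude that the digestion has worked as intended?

Air exposure would make most people worry about oxidation, but both chains are saturated. What catches my attention is following an enzyme preparation through one removable label. An unadvertised activity can carry a product on to something else, unseen if the label comes off. When this enzyme is used to make lysophosphatidic acid, unlabelled monoglyceride can appear, probably through contaminating phosphatase, and a clean spot then flatters both yield and purity.

That route requires an exposed phosphate monoester, which lysophosphatidic acid has. In my substrate, the phosphate joins glycerol to choline as a diester, and removing a fatty acid leaves it a diester. Neither lipid offers the group that such a phosphatase removes.

I can give the result its ordinary reading: the phosphatidylcholine has been digested to lysophosphatidylcholine, releasing palmitic acid. I'll keep the hour's incubation, run the one plate, and collect the product as planned.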